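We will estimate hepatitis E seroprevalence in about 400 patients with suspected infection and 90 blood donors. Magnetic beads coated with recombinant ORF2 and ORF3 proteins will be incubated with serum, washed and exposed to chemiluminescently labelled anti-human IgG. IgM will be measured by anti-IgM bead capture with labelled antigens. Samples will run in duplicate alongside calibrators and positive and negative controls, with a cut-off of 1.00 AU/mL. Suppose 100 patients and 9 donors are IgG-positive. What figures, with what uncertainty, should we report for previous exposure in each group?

The count begins with circulating IgG, which binds the ORF2 and ORF3 antigens, stays on the beads through washing and is detected by labelled anti-IgG. Unbound antibody is washed away. Some exposed people will be missed because their IgG has waned or has not yet appeared, so the result is seroprevalence by this assay, which may somewhat understate lifetime exposure.

Unrelated antibody could also be retained. Epstein-Barr virus, cytomegalovirus and rheumatoid factor can cause false reactivity, but this mainly concerns IgM testing, where the capture format reduces rheumatoid factor interference. The exposure figures come from IgG, and rheumatoid factor, usually itself IgM, is not what the anti-IgG conjugate detects. Erasing the difference between groups would require about 60 of the 100 patient positives to be false. A rough false-positive rate of 1 to 2% would contribute only three to six, which is within the sampling uncertainty and does not justify a correction without validation data.

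At the final step, a positive result is labelled as exposure. IgG also rises during acute infection, so some positive patients may have been infected during their present illness. They still count as having been exposed, and the planned IgM results allow likely recent infections to be shown separately, with RNA testing where confirmation matters.

Taking the denominators as 400 and 90, report IgG seroprevalence of 25.0% in patients (100/400, Wilson 95% confidence interval 21.0 to 29.5%) and 10.0% in donors (9/90, 5.4 to 17.9%). The unadjusted difference is 15 percentage points, with an interval of about 6 to 21. These figures stand as estimates of exposure at any time up to sampling in the two groups. Give the IgM results alongside them, using the IgG-positive, IgM-negative subset for any statement specifically about infection before the current illness.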